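When several things contribute to one number, naming it after one of them exaggerates that one.

Manganese lost from a hydroponic solution is often called plant uptake. Much of it can go elsewhere, possibly into precipitates, so the crop is credited with more than its tissues contain. Uptake must be measured in the plants.

Likewise, landmark mismatch between brain sections and an atlas is called alignment error, although it includes the mistakes of whoever placed the landmarks. Simulated sections with known positions separate the two. The mechanisms differ, but both totals need a specific measurement.

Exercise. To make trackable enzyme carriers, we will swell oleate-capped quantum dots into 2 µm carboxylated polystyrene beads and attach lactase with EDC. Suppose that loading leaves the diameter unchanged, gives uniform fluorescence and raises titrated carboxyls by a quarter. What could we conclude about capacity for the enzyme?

Solution. Titrated acid is another mixed total. Oleate apparently pads it, as stray manganese and annotator mistakes pad theirs. Inferring extra capacity could lead us to blame low activity on damaged enzyme when little had attached.

We cannot even conclude that capacity survived. These dots sit at the surface, probably blocking carboxyls, and can leave only a third couplable despite a higher titration. Test loaded beside unloaded beads: couple the reporter N-APPA with EDC/sulfo-NHS, wash, release with 4 mM TCEP, and read the supernatant at 343 nm. Take the loaded value as a ceiling, and optimize lactase input separately.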